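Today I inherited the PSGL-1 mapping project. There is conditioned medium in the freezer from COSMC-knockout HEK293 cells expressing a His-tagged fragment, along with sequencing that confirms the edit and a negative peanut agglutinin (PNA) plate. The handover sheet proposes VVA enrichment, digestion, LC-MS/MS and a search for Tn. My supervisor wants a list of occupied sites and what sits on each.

What does that sequencing actually prove? The chaperone is gone, but C1GALT1 is untouched. Perhaps some synthase folds anyway, though that explanation is untested. Either way, minor core 1 can show up by MS after a negative PNA result. Reports conflict, so I need to look in this preparation.

The proposed workflow could hide it twice, because VVA selects for Tn and the search recognizes nothing else. I will purify through the His tag. Most importantly, my first search will include Hex1HexNAc1 (+365.1322 Da) as well as HexNAc (+203.0794 Da), freely mixed, with room for every Ser and Thr to be occupied. If m/z 274.092 or 292.103 appears, I will add 291.0954 Da per NeuAc.

To believe a core 1 match, I want m/z 366.140 and a precursor 162.0528 Da heavier than the all-Tn version. I will book ETD for localization, flag uncertain sites and scan for leftover hexose shifts.

I should also tell my supervisor that anything requiring zero core 1 calls for a C1GALT1 knockout, with its product verified.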